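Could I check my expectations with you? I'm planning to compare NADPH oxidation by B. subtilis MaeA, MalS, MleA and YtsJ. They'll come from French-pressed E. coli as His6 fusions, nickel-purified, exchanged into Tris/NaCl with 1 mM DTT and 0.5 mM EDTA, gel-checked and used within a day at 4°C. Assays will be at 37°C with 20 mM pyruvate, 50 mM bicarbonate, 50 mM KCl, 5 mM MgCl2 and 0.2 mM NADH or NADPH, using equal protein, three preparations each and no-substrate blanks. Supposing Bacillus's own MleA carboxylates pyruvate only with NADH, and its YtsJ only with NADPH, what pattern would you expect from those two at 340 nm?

Each enzyme folds in E. coli, passes briefly through the press, binds nickel, meets imidazole and then waits in cold buffer before being warmed with its substrates. The question is whether it is still competent on reaching the cuvette.

The tag or purification could disturb folding or oligomerisation, and a gel would not reveal this. However, erasing the pattern would require nearly complete inactivation, which is unlikely for soluble bacterial enzymes kept cold and reduced for under a day. Partial damage would lower the rate without plausibly switching cofactor preference. Each enzyme also serves as its own control, since activity with one cofactor shows that silence with the other is not due to dead protein. Only a preparation silent with both would need checking by malate oxidation.

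During the wait, EDTA may remove the catalytic divalent metal. That loss is normally reversible, and on transfer the enzyme meets 5 mM magnesium, at least ten times any EDTA carried over. It also finds abundant pyruvate and CO2 supplied by bicarbonate, with no malate or oxidised cofactor initially present, so carboxylation can proceed.

The expected pattern is therefore reciprocal. From a starting absorbance of about 1.24 in a 1 cm path, MleA should give a steady initial fall at 340 nm with NADH and stay near its blank with NADPH. YtsJ should give a fall with NADPH and stay near its blank with NADH. The two active slopes need not be equal, and each 0.1 decrease corresponds to about 16 µM cofactor oxidised.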